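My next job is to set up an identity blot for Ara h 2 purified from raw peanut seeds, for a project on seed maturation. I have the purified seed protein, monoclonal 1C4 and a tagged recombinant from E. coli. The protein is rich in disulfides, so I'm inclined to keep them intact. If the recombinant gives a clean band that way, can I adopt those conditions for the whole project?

A recombinant control band shows that the reagents work, but it doesn't show that the natural protein can be detected under the same conditions. With 1C4 that gap is real. On non-reducing blots it detects tagged recombinant Ara h 2 and misses Ara h 2 purified from roasted peanuts, which it detects once reduced.

My seeds are raw, and it isn't established that the failure carries over to them. So I need to let the seed protein itself choose the conditions.

1. I'll make a 4× buffer of 200 mM Tris, 300 mM DTT, 4% SDS, 40% glycerol and bromophenol blue, and a matching buffer without DTT.
2. I'll split one seed preparation in two and add one volume of the appropriate buffer to three volumes of protein.
3. I'll heat both tubes at 95 °C for 10 minutes, so that DTT is the only difference.
4. I'll load 2 µg from each on one gel, leaving space between them because DTT can diffuse into neighboring lanes. A ladder and the recombinant will go on too.
5. After transfer to nitrocellulose and blocking, I'll probe with 1C4 at 1:1,000 and develop with an alkaline phosphatase secondary and color substrate.
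6. I'll compare the two seed lanes, looking for the isoforms at roughly 16–18 kDa.

If bands appear only with DTT, the non-reducing condition gives a false negative, however good the recombinant looks. Adopting it would have had me recording authentic protein as missing throughout the project. If the seed protein shows clearly without DTT, my original conditions are fine for this material.

I'll run the paired lanes before touching the maturation series, and write DTT into the protocol if the seed protein needs it.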